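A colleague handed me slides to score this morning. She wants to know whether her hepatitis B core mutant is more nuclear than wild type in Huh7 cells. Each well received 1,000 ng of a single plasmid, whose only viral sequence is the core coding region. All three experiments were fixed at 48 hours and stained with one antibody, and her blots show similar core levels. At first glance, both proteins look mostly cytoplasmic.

Could something be masking nuclear accumulation? That is a concern when polymerase is cotransfected, since it tends to keep core in the cytoplasm, and then I'd want its plasmid below one-fifth of the core plasmid mass. These cells received only a core expression plasmid, so there is no polymerase dose to reduce. Her wild type already provides a baseline matched for dose, time, antibody and expression. I'll code the slides, count nuclear, cytoplasmic and mixed cells, and compare as usual. If the counts agree, I'll report no detectable shift under these conditions.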